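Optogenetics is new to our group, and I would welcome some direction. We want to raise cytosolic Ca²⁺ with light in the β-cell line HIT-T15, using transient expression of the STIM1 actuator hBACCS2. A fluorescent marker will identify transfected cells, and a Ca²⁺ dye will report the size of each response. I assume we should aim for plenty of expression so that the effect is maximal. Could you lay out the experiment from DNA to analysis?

Your plan needs to supply the channel as well as its activator. In HIT-T15 cells given hBACCS2 alone, the response goes down as expression goes up, so aiming high works against you.

STIM1 acts on Orai, and the balance between the two governs activation. Heavily expressing cells of this line are limited by how much usable Orai they have. The reason they do worse, instead of merely no better, remains unresolved, but the remedy does not depend on it.

**DNA.** Put the actuator and the Orai from the same species on one transcript. For you, that means hBACCS2-IRES-ORAI1-IRES-mCherry. This is the most important step, and it yields many responding cells from faint to bright.

**Timing.** Book the microscope for 24–36 h after transfection.

**Dye.** Incubate the cells with 2.5 μM Fluo-8/AM, keeping them dark so that the actuator stays off.

**Bath.** Work at room temperature in Ringer's solution that contains 2 mM CaCl₂.

**Recording.** Select fields with a spread of marker intensities. Use 488 nm light at 0.2 Hz for both stimulation and imaging, and save an mCherry image of each field.

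**Measurement.** Subtract background, call each cell's initial fluorescence F₀, and compute ΔF/F = (F at 100 s − F₀)/F₀.

**Exclusions.** Set aside cells whose Ca²⁺ is already high at rest and cells whose response exceeds what the dye can report. State the number of each. A transfected cell that fails to respond is still a result, and dropping it would inflate your average.

**Expression level.** The marker tells you how much a cell expresses, while the dye tells you how well it works. Start with the ORAI1-containing construct, group the cells by mCherry intensity, and adopt the range with the strongest measured ΔF/F for your later experiments.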